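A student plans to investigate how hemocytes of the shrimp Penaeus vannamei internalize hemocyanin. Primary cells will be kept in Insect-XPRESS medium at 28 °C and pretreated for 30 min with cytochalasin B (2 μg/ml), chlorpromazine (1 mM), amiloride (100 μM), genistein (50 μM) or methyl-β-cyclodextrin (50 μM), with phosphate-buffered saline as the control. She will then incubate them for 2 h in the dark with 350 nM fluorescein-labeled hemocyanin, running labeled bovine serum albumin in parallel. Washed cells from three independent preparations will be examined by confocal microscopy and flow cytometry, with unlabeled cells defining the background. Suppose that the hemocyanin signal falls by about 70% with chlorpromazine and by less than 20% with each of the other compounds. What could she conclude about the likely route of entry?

Let's look at what this inhibitor panel assumes. It was developed largely on mammalian cell lines, and it works only if each drug blocks its pathway while leaving the cell intact. Chlorpromazine is used against clathrin-mediated uptake at roughly 10 to 30 μM, and often becomes toxic not far above that. Here we have 1 mM, some 30 to 100 times more.

Chlorpromazine is a cationic amphiphile that accumulates in lipid bilayers, and at this concentration it disrupts membranes. Shrimp hemocytes have no evident protection from that physical effect, and as primary cells they readily lyse, degranulate or detach. Could damage account for a 70% fall? It easily could, because dead or badly injured cells stop every form of endocytosis. The remaining signal might simply be protein stuck to or leaking into damaged cells. The albumin control cannot rescue the interpretation, since a fall in its uptake would fit either poisoning or a shared route.

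Then we turn to the weak responses, which count only if those drugs worked. Methyl-β-cyclodextrin extracts cholesterol by binding it in bulk and is normally used at roughly 2 to 10 mM, so 50 μM should remove very little. Amiloride usually needs millimolar levels to block macropinocytosis, and the genistein dose is also on the low side. We are comparing one gross overdose with several probably incomplete blocks, and that could produce this pattern for several different routes.

She therefore cannot identify the route from these results. The likeliest explanation of the chlorpromazine effect is general cell damage, and clathrin involvement remains possible but untested. She should titrate chlorpromazine over roughly 5 to 50 μM, checking cell recovery and membrane integrity and gating on live cells, and raise the other inhibitors to effective, tolerated doses. Reduced uptake in healthy cells, supported by clathrin heavy chain knockdown, would then justify proposing clathrin-mediated entry.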